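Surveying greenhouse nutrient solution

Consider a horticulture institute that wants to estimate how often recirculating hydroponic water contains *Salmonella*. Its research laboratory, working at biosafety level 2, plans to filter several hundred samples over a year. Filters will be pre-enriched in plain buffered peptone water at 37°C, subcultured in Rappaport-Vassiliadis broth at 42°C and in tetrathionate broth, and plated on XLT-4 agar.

Selective broths do not always recover what the pre-enrichment contains. In southeastern US creek swabs pre-enriched with novobiocin at 42°C, these two broths at 37°C miss positives, and the loss can be a fifth or more. Whether that carries over to greenhouse water and this protocol is unsettled. If it does, the survey will understate contamination, so check the negatives early.

Streak about 30–60 broth-negative pre-enrichments straight onto XLT-4, including some from months of poor recovery. Include a blank and a *Salmonella*-spiked pre-enrichment, both stored like the samples. Incubate at 37°C for 24–48 hours, purify suspect colonies, and confirm them with antiserum. Repeat the exercise if either control fails.

If any sample confirms, count it as positive, review broth temperatures and media lots, and keep the extra plate. If none does, direct plating would probably rescue fewer than about 5–10% of negatives. When positives are rare, that margin still matters, so test more. Otherwise, continue with the broths and recheck whenever recovery falls.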